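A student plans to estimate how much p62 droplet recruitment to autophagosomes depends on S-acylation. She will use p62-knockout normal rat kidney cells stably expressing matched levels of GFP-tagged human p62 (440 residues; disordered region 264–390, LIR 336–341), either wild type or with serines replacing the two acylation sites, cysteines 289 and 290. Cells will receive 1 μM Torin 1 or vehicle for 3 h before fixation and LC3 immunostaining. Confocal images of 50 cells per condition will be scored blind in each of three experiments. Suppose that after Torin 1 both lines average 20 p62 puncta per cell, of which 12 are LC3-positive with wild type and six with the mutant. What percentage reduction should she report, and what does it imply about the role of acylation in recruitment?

If her conclusion turned out wrong despite matched expression and vehicle controls, I would look first at the substitutions themselves. They might weaken LC3 binding directly, which would look just like losing a membrane anchor. However, the cysteines lie more than 45 residues from the LIR in a disordered region, so there is little fold to disrupt, and serine is a conservative replacement. The LIR and its flanking residues remain intact. A direct binding defect large enough to halve colocalization is therefore unlikely, and equal puncta counts also argue against a gross failure of p62 assembly.

The other step those controls cannot see is the translation from LC3 staining to recruitment. Droplets can bind soluble LC3, and a fixed image misses droplets already degraded. But soluble LC3 should contribute similar background in both lines, tending to shrink the relative difference. For turnover to explain the result, mutant droplets would have to clear about twice as fast once recruited, and there is no good reason to expect that from removing a lipid anchor.

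She should report a 50% reduction in the LC3-positive fraction of p62 puncta after Torin 1, from 60% (12 of 20) to 30% (6 of 20), a fall of 30 percentage points. This supports S-acylation promoting efficient recruitment of droplets to autophagic membranes without being essential, since the acylation-deficient mutant retains half the wild-type association, plausibly through its intact LIR.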